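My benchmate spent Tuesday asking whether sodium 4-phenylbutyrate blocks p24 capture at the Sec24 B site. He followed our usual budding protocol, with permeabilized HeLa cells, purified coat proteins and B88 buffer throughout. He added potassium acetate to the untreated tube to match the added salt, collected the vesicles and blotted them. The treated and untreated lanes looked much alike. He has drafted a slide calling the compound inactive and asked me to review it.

The slide should wait, because both tubes contained a potential competitor. B88 supplies roughly 150 mM acetate, and his salt control added more. Acetate binds the clustered arginines that the B site uses to hold carboxylates, whether on cargo or on the drug. His untreated sample may already have been partly inhibited, leaving a millimolar ligand little to add.

I recommend repeating the experiment with chloride in four places:

- Make the reaction buffer 20 mM HEPES at pH 7.2, 110 mM KCl and 2 mM MgCl2.
- Give the membranes their last wash and resuspension in that buffer.
- Exchange each coat protein into a chloride storage buffer.
- Match the drug's sodium with NaCl.

He should titrate around 10 mM, bud for 10 minutes at 37°C, include a B-site mutant and normalize to several cargoes that do not use the site.

B88 remains fine for routine budding, and how much it masked here is uncertain. Parallel acetate and chloride reactions of equal ionic strength, each with and without drug, would tell him.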